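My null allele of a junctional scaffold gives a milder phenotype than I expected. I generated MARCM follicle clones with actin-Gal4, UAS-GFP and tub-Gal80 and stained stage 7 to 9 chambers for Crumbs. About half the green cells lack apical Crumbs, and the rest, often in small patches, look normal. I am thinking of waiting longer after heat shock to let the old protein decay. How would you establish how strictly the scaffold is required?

Before changing the timing, find out whether the normal cells are mutant. Starting at stage 6, actin-Gal4 can drive GFP despite Gal80, probably by overwhelming it. A small normal patch could be either a leak or a recent clone.

1. Score chambers before stage 6, and treat your current genotypes as uncertain.

2. Image matched flies lacking FLP at each stage under identical conditions. The leak has only been described informally by one laboratory, so you need your own measurement.

3. Repeat stages 7 to 9 with clones marked by absence of ubiquitin-driven nuclear GFP. Use needles to separate ovarioles, and pipette only after fixing, with 1000 µl tips.

4. Do not accept missing Crumbs as proof of genotype, because damaged cells can lose both Crumbs and GFP. Seek twin spots outside polar and stalk cells, question residual GFP or dimmed nurse cells, and reject patches with condensed DNA and diffuse nuclear signals. Check identically handled ovaries that cannot make clones.

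If the normal-looking mutants vanish, mislabelling was the likely cause. If they remain, try your longer wait.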